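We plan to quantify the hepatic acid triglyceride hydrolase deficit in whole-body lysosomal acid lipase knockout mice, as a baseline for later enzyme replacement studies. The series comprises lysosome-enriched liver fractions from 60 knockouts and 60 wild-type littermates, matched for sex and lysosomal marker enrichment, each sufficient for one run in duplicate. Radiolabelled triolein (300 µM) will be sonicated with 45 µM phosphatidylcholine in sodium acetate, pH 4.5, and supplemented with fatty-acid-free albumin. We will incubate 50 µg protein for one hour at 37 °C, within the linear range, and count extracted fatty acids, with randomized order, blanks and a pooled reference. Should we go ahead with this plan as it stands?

Your littermates, matched enrichment, randomization and pooled reference deal well with biological and handling bias. Neutral lipases should contribute little in lysosome-enriched fractions at pH 4.5, and whatever other acid activity remains in the knockouts is part of what you want to measure.

The substrate needs more thought. Sonicated triolein with phospholipid and albumin is essentially the recipe for neutral lipases such as ATGL and hormone-sensitive lipase, and even there the emulsifier usually includes phosphatidylinositol. Lowering the pH suits the catalytic machinery of lysosomal acid lipase, but the enzyme must also bind the droplet surface. In the lysosome it works among anionic lipids, notably bis(monoacylglycero)phosphate, and its conventional assays generally include an acidic phospholipid, such as cardiolipin, or a detergent. Your phosphatidylcholine is zwitterionic and supplies no net negative charge. Albumin accepts released fatty acids but does not provide that surface. The fractions will bring some anionic lipid of their own, though you cannot assume that enough reaches the droplets, or that lipid-laden knockout fractions contribute the same as wild type.

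Working within the linear range does not settle this, because an enzyme with poor access to substrate can give a low but perfectly linear rate. If wild-type activity is selectively suppressed, background hydrolysis becomes a larger share of the signal and the deficit looks too small. Sixty animals per group would only make that underestimate precise, and your blanks and reference would not expose it. I cannot tell how large the suppression would be in your fractions, but you have no material for a second attempt.

The risk of understating the deficit is substantial enough that I would not run the series yet. First use spare wild-type and knockout liver to compare your emulsion with one containing anionic phospholipid, for example phosphatidylcholine and phosphatidylinositol at 3:1. Then commit the 120 samples to whichever gives the larger genotype-dependent signal under linear conditions.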